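A table marking an HIV strain "resistant" is easily read as saying that the antibody does nothing. Yet inhibition may be real and simply level off below the required 50%. The table then understates how many strains the antibody recognises.

An amyloid screen misleads likewise if it counts only aggregates that dissolve on boiling. The sturdiest amyloids partly survive, so they are excluded, and all those remaining appear to confirm the rule. In each, the scoring manufactures an absence.

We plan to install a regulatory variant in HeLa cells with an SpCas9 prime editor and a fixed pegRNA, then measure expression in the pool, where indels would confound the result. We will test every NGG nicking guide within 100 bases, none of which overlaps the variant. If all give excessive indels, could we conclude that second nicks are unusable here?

"Every guide" means every guide that met a preset standard, and standards based on typical successes hide atypical ones. NGG acts here as the inhibition threshold and boiling test did. All its survivors can nick unedited DNA, so they exaggerate the link between nicking and indels. We might needlessly give up editing efficiency.

The conclusion must wait for a search of NAG, a weak PAM that can support a useful nick, though not dependably. Scan the variant sequence opposite the pegRNA protospacer for edit-specific targets at both PAMs, preferably with the variant within ten bases of the PAM. A single base may discriminate poorly, so sequence replicates against untreated and pegRNA-only controls. Omit the nick if no candidate raises editing with tolerable indels.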